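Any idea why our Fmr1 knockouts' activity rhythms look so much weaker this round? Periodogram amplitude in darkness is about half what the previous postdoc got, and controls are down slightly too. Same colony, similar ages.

With controls down too, I would suspect analysis settings first. Chi-square periodogram amplitude depends on the number of bins, so fewer days or wider bins can halve it. Run the postdoc's raw files and yours with identical settings and record lengths.

That should affect both genotypes proportionally, so if the knockouts remain disproportionately weak, compare daily counts. Lower counts suggest stiff or different wheels or faulty sensors, so spin each wheel ten times and check what registers. Normal counts with scattered activity suggest disturbance, to which Fmr1 knockouts are sensitive. Check for noise and vibration, and look for light leaks after 15 minutes of dark adaptation.

Failing that, confirm genotypes and sex ratios, then rerun with littermate controls in interleaved cages, allowing two weeks of wheel acclimation.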